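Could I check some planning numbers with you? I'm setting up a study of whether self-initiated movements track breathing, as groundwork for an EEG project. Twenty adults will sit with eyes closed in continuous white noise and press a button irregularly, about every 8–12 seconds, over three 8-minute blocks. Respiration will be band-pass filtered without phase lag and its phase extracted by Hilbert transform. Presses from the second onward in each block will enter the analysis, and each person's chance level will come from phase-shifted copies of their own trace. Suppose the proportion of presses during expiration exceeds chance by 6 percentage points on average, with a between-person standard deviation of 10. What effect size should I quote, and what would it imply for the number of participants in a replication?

My first thought is that expiration lasts longer than inspiration, so it would collect more presses anyway. But each person's shifted trace preserves that imbalance, so your 6 points are already above the appropriate baseline.

That makes this a one-sample comparison, with d = 6/10 = 0.6. The standard error is 10/√20, or about 2.2 points, giving t(19) ≈ 2.7 and a 95% interval of roughly 1.3 to 10.7 points. With around 140 presses each, counting noise contributes about 4 points of scatter per person, but that's already in your standard deviation, so it carries over to a replication of the same length.

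An estimate from twenty people is fairly loose, and if you wanted to cover a true d of 0.4, you'd need about 52. For the effect you've supposed, though, quote a 6-point excess with its interval and d = 0.6. At a two-sided alpha of 0.05, that implies about 24 participants for 80% power, or 32 for 90%.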